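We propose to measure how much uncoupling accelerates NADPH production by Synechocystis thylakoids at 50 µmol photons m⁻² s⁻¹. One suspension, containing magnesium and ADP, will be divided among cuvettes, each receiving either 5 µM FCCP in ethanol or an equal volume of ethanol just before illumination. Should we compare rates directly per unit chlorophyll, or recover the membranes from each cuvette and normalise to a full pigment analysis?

Reviewer's comment: Some will ask about solvent effects, but the matched ethanol addition covers those.

I looked harder at whether the treatment changes what the membranes carry, since a step that extracts one thing often takes weakly held neighbours too. Detergent used to admit antibodies to Toxoplasma cysts, for example, can wash away the very protein being located. Likewise, uncoupling these thylakoids by extracting F1 with EDTA also removes their phycobilisome antennae, which hides much of the gain in dim light unless they are restored.

That bias needs an extraction, and this proposal has none. FCCP carries protons across the membrane without stripping its surface. Any antennae lost during isolation are missing equally from every cuvette, because all come from one suspension. Take the first option and report the ratio of rates at equal chlorophyll, with no further pigment analysis.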